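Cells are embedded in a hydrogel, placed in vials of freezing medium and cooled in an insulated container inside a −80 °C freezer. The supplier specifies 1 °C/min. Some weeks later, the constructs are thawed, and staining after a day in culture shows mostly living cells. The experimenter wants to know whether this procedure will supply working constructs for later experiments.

Heat leaves the load through a thermal resistance R. With heat capacity C, and ignoring heat released by ice formation,

cooling rate = (sample temperature − freezer temperature)/(RC).

Construction sets R, while construction and loading set C. A label therefore cannot fix the rate, and similarly rated containers can differ about threefold in cooling time. It follows that you must measure it. Log a medium-filled dummy vial every one to five minutes, with the intended load and starting temperature, for about four runs.

The equation also shows that cooling slows as the temperature gap closes, so use a fixed interval:

rate = 30 °C/(minutes from −10 to −40 °C).

Aim for about 30 minutes. If the time is much shorter, increase R with insulation or C with thermal mass, and repeat.

Finally, a viability stain counts healthy cells together with injured cells whose membranes remain intact. Separating them takes time and a test of function. Compare pilot constructs with unfrozen batchmates at 24 and 96 hours, looking for rising death, stalled total cell number and weak secretion.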